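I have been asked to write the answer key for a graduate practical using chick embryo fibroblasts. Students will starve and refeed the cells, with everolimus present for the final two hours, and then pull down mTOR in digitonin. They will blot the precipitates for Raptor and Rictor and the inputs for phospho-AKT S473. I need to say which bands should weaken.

I am tempted to write "Raptor only," but that prediction comes from signaling. A pulldown shows what stays attached through extraction, and two hours of everolimus can reduce Rictor too while phospho-AKT stays level. My key will allow both partners to weaken without calling the experiment a failure. Students will express each partner per unit of precipitated mTOR, relative to vehicle, and interpret phosphorylation separately. The expectation comes mainly from mouse cells, so I will try matched replicates in chick cells before term.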